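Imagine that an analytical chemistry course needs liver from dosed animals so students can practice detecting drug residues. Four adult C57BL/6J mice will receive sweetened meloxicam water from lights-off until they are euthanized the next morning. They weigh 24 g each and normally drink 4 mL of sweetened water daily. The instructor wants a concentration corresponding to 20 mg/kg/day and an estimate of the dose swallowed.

Drug enters the mouse with each sip, so the amount swallowed is the concentration C multiplied by the volume drunk. For body mass M and daily volume V, the daily dose is D = CV/M. Rearranging gives:

C = DM/V = (20 × 0.024)/4 = 0.12 mg/mL.

The bottle loses weight through drinking and dripping. Subtract the loss from a matching bottle on an unoccupied cage, count each gram as a milliliter, and divide by the number of mice sharing it. This gives the mean overnight volume v, and the dose swallowed is Cv/M, or 5 mg/kg for each milliliter.

This calculation says nothing about timing or tolerance. Those matter when mice need days of pain relief, because this daily dose leaves plasma short of the estimated therapeutic range by evening and injures the gut over five days. Here exposure ends after a single night, tissue is taken while levels are high, and the liver only has to contain detectable drug. Prepare 0.12 mg/mL and estimate the dose from bottle weights.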